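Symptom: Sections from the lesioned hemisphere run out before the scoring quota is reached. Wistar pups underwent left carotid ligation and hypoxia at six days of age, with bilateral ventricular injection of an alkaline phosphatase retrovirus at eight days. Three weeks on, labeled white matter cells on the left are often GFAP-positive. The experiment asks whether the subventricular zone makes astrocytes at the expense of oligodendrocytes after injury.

Explanation: Low yield is expected with this timing. The vector needs dividing cells, and most of its targets are progenitors that the insult kills acutely. This probably outweighs expansion of the rare stem cells.

Action: Divide the lesioned side's labeled white matter total by the opposite side's to obtain R. For each fate, calculate R × (lesioned fraction / opposite fraction), which gives the ratio of actual labeled numbers. If R were one third, the astrocyte share would have to triple merely to break even. Report both counts and fractions.

Before the next cohort, measure R in a few pups 48 hours after injection and budget about 1/R times as much lesioned tissue. Do not assume a standard value, as the supporting evidence is small. Add hypoxia-only shams to check the baseline.

Interpretation: An early deficit suggests fewer founders or very early death, while a later decline suggests poorer survival or expansion. Count dividing cells at injection and stain for apoptosis afterward. Selective loss can mimic a fate switch.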